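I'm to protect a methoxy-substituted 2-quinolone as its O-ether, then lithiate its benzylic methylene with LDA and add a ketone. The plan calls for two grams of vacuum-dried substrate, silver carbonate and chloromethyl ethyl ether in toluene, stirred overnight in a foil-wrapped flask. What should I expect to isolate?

Light spoiling the silver salt is the obvious concern, but the foil covers that. Less secure is that I'm choosing between two reactive atoms by a rule learned with other electrophiles. Such preferences depend on how the bond forms, and can flip when the partner reacts differently. Silver's preference for oxygen comes from ordinary alkyl halides, whereas my chloride has oxocarbenium character. I could get one clean product of the right mass, alkylated on nitrogen.

For a quinolone that's only a suspicion. With methoxy 2-pyridones, though, silver carbonate can give solely the N-isomer, which can turn purple with LDA yet give no ketone adduct. DIPEA in DMF can give about 4:1 O:N. Quinolones may favour nitrogen even there, and may still add, so I must test both steps.

I'll try a portion at 0.3 M in dry DMF with 2 equivalents of DIPEA and 3 of the carcinogenic chloride, in the hood for 3 hours. An acetal carbon near 91 ppm will mean oxygen, and 71–78 ppm nitrogen. Then I'll run a small addition, judged by isolated adduct.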